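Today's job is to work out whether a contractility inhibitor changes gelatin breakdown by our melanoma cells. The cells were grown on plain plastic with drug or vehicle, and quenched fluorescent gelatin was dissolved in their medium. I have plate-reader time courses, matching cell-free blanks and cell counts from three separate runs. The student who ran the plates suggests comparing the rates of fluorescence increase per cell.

A contractility drug would give me pause if we were measuring dark holes in a gelatin film, because cells can tear a film and mimic digestion. This substrate is dissolved, though, and it brightens when cleaved. There is no coating to pull off, so the student's plan holds. I'll subtract the matching blanks, fit a slope to the linear part of each trace and divide by cell count. After averaging replicate wells, I'll compare drug with vehicle across the three runs and read any difference as a change in gelatin cleavage.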